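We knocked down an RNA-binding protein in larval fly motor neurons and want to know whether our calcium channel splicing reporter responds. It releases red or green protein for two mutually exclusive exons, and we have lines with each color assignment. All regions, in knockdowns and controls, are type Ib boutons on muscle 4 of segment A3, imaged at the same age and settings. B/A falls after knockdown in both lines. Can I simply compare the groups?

Yes, the ordinary group comparison is appropriate. Location confounds these reporters when one group is measured at cell bodies and another at terminals, or when the two are pooled, because terminals can lean further toward the dominant exon. Every value you have comes from the same terminal type, so that mismatch is absent and you need no somatic correction.

Subtract background, leave out red aggregates, and calculate B/A for each junction. Average the log2 ratios within each larva, then compare knockdown with control in each line using a two-sided Welch test, with larvae as replicates. Raise 2 to the difference between group means to obtain the fold change, and give its confidence interval. A constant difference in red and green detection cancels in that fold change. The decrease in both lines also argues against an effect on one fluorophore.

Report that knockdown lowers the B:A reporter ratio in these terminals. If you later want the percentage of native transcripts containing B, measure the endogenous RNA.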